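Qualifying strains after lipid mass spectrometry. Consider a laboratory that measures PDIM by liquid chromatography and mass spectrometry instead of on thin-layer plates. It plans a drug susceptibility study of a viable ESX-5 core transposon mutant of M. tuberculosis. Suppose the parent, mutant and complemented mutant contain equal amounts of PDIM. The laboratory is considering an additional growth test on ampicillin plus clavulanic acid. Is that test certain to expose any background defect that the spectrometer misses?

Most workers would first rely on the lipid measurement, trusting the more sensitive instrument. Yet precision about one lipid does not prove that a barrier is intact. Viable ESX-5 core mutants can contain PDIM and remain hypersensitive to ampicillin plus clavulanic acid despite complementation, although the evidence is confined to CDC1551 transposon mutants. Without a growth test, a background defect may be mistaken for an ESX-5 phenotype.

The answer is nevertheless no. The plates reveal only defects that change tolerance of these drugs, and they cannot name the cause. An outer membrane leak is one candidate among several.

They are still worth one incubation. After restored secretion has been verified, the three strains are grown to an OD600 of 1.0. Drops of 5 µl, undiluted and at two serial tenfold dilutions, go onto triplicate 7H10 plates with and without 30 µg/ml of each drug. A known leaky strain serves as the sensitive control.

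When the complemented strain matches the tolerant parent, proceed with standard controls. When it stays hypersensitive, treat the background as defective, sequence or reconstruct the mutant, and credit the gene solely with what complementation reverses.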